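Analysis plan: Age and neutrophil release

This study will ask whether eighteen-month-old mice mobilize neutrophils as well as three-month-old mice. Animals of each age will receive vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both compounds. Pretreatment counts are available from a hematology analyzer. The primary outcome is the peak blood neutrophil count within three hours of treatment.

Combination treatments are usually injected together, but here that can cause rapid death, even in wild-type mice, leaving nothing to measure. We will instead use the tolerated sequence of AMD3100 followed 20 minutes later by CXCL1, with time-matched vehicles. Because evidence is limited and laboratories disagree, a small, continuously observed pilot with humane stopping rules will check tolerability at both ages.

We will report absolute peaks and peak-to-baseline ratios. For young mice, planning assumes a roughly additive 10- to 14-fold rise, at most about twice either compound's effect.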